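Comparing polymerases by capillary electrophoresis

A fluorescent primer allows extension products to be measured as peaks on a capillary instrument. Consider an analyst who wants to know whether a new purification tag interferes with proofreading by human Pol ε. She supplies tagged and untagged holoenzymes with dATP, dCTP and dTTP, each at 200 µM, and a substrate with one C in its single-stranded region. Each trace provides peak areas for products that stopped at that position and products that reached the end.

Declaring the tag harmless because the traces match could overlook a disabled exonuclease. Even normal Pol ε crosses C roughly as often as exonuclease-dead enzyme, usually by adding A, whatever instrument detects the products. The analyst should switch to a lone template A, G or T, withhold its complement, and use the other dNTPs at 200 µM with a several-hundredfold DNA excess. She can then compare activity-matched enzymes by peak area, using 100 × full-length / (full-length + stalled). Reports are not unanimous, so she should confirm that an exonuclease-dead control outscores untagged enzyme on her substrate.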